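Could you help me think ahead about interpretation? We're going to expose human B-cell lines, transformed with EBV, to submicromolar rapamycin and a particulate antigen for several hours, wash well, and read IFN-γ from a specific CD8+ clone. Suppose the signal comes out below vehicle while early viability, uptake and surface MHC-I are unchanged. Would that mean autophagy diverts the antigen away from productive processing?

That result would not establish it. Rapamycin-treated EBV-transformed B cells elicit less IFN-γ from gp100-specific clones even with minimal peptide, despite extensive washing and reassuring early checks like yours. The readout is probably suppressed generally, so prepare for the same risk with your antigen. Add your clone's minimal peptide as a parallel arm at every dose, matching both antigens to similar, subsaturating responses. Normalise each to its own vehicle wells and compare. Investigate processing only if the proportional changes differ and uptake fails to explain why.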